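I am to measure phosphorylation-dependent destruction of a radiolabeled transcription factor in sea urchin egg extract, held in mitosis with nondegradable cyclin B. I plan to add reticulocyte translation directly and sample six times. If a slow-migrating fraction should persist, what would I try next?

Most people would suspect exit from mitosis, but the stable cyclin guards against that.

I am more interested in the crude enzyme mixture that makes my substrate, since catalysts can leave products in unplanned forms. Digesting transfer RNA, for example, turns some modified uridines into a heavier product, probably during cleavage, and they get undercounted.

My equivalent would be phosphorylation by reticulocyte kinases. In frog extract, this hurries one muscle factor into a hyperphosphorylated form that escapes destruction. In sea urchin it is only a suspicion, but I could end up calling degradable protein stable.

I would treat half a translation with alkaline phosphatase beads for 30 minutes at 37°C, and leave half alone. Both would go through desalting spin columns, removing the beads, and then into the same extract in equal volumes. If I am right, the treated half should shift upward later and leave less behind.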